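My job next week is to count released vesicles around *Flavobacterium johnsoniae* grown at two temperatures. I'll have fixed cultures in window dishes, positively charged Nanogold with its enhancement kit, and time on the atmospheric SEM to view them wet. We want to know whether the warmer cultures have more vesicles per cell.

If I stop at gold, I'll get handsome cells and indistinct vesicles, so low counts at either temperature would prove nothing. To make vesicles countable, I need the entire modified NCMIR counterstain afterward. That means hood work with osmium plus ferricyanide, thiocarbohydrazide and a second osmium, then uranyl acetate overnight in the cold, and finally lead citrate.

Before believing a sparse field, I'll view a heavy-shedding strain with and without those stains, alongside stained medium to spot precipitates. I'm setting aside the extra night and counterstaining both sets.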